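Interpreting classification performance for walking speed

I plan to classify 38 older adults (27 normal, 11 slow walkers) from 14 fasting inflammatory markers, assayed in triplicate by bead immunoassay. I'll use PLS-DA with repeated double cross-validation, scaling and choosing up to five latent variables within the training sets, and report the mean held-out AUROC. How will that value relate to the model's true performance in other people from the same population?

With 14 markers and only 11 slow walkers, PLS-DA can certainly find chance separation in its training data. To inflate your reported AUROC systematically, though, information from the held-out people would have to reach the fitting. You keep both scaling and the choice of latent variables inside the training sets, so that route is closed. Meaningless labels would give held-out values centred near 0.5, provided each person's triplicates are averaged or kept together.

The other consideration is how well these 38 people represent the population. At a moderate AUROC, your group sizes imply a standard error of roughly 0.1. Repeating the splits reduces partition noise but adds no new people, so the spread across repeats will understate that uncertainty. This can move the estimate either way.

Your mean held-out AUROC should therefore be an approximately unbiased, though imprecise, estimate of performance in other people from the same population. If anything, it will be slightly pessimistic on average, because each outer model trains on fewer people than the final one. You can report it as planned, recognising that the true value could easily be about 0.1 higher or lower.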